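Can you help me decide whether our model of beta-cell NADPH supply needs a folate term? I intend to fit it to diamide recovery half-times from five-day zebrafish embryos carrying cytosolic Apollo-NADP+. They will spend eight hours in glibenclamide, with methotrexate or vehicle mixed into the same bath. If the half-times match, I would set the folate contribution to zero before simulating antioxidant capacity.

Matching half-times would not justify that zero. In these embryos, methotrexate's effect is a lower NADPH/NADP+ plateau, seen with final-hour dosing and lost with eight-hour co-treatment. Half-time shows no detectable change even with late dosing.

Keep glibenclamide on for eight hours, and introduce 50 µM methotrexate or vehicle at hour seven. Record five minutes of baseline, five of 10 mM diamide and ten of washout. Fit recovery with a free endpoint, extracting half-time and the anisotropy shift r(20 min) − r(5 min). Retain the folate term and test it against those plateau shifts.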